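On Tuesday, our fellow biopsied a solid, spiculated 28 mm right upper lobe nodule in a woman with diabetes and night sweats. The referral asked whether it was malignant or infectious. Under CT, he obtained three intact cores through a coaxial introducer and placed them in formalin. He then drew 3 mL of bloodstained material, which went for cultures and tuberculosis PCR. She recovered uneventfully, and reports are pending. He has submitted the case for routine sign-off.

Next time, put part of the aspirate in formalin for a paraffin cell block, even with three intact cores. Good-looking tissue may come from inflammation beside a cancer. A block misses more tumors than cores do, but their failures only partly overlap, so using both may leave about half as many undetected.

The collection barely changes. After coring, remove the gun, verify position on the planning images, and draw through the introducer with a 10 mL syringe before pulling out. Give microbiology its agreed volumes, sterile and unfixed, for culture and PCR, and fix what remains. Malignancy in either preparation is a positive result.

For this patient, request organism stains on the cores and ask whether any uninoculated aspirate remains suitable for cytology. If pathology is benign, a spiculated nodule still needs pursuing, even if an organism grows.

The size of the benefit is not firmly established. He can check it by logging core and block results separately and comparing them with eventual diagnoses.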